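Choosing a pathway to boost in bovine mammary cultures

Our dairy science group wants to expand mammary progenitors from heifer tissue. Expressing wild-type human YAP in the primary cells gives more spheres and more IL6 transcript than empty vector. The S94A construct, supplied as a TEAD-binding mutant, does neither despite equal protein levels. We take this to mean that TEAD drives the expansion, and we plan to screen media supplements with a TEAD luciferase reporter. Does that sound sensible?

Best answer: You might end up optimizing for the wrong factor. Despite its label, S94A also compromises association with SRF. Mammary sphere and IL6 responses can disappear with this mutant and still grow stronger after TEAD depletion.

Before screening, remove TEAD itself. Find the paralogs your cultures express and design hairpins covering those bovine transcripts. Give vector cells and wild-type YAP cells either these hairpins or a control, and confirm good viability and falling CYR61 and ANKRD1.

Count the extra spheres that YAP produces over vector in each background. Divide the gain with TEAD hairpins by the gain with the control, keeping an eye on the vector counts themselves. Do the same for IL6. A result near zero supports your plan, particularly if hairpin-resistant TEAD restores the gain. A result near or above one argues against choosing a TEAD reporter. A middling result could mean partial dependence or weak knockdown.

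Support for the SRF route is limited to basal-type mammary cells and may not carry over to cattle, so include SRF hairpins to find out.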